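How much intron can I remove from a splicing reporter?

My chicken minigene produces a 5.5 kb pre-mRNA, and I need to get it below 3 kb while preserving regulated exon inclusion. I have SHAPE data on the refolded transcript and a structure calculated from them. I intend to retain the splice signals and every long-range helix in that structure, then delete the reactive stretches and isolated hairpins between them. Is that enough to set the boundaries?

Best answer: Before cutting, fold the complete pre-mRNA again with the SHAPE restraints switched off. Those reactive stretches and hairpins could contain strands that pair across the intron during transcription or once proteins bind. Your model favors the main conformation in the tube, and neither suboptimal structures nor slightly different parameters will reliably expose such contacts.

Allow unlimited pairing distance and sample structures in both runs. List long-range helices as shared, SHAPE-only or thermodynamics-only, and rank each list by pairing probability. Provisionally retain both arms of the leading helices from all three lists, even where an arm is reactive or locally paired.

Next, test the candidates that conflict with your deletions in the full-length minigene. Disrupt each arm and make the compensatory double. With activity scaled to wild type, a double clearly above both singles and their product is a reason to keep both segments.

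This approach rests on limited evidence, and both folds can overlook pseudoknots, so compare the shortened reporter's regulation with the original's before adopting it.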